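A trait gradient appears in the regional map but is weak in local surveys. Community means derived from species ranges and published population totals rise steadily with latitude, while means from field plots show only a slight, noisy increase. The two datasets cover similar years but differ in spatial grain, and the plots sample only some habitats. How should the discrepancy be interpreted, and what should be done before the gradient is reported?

Treat the gradient as unconfirmed, because the population weights may be creating it. Spreading totals across ranges ignores local variation in density and can let the wrong species dominate each cell. The datasets also measure different things, with plots reflecting particular habitats and sampling noise.

First recalculate the map with the same species weighted equally. This can track even abundance-weighted plot means better, since ignoring abundance adds little bias unless it is related to the trait. That may not hold for your group, so correlate log abundance with the trait within plots, and keep the weights only if they improve agreement. Also drop the most abundant species in turn, since a few uncertain totals can drive the trend.

For both versions, compare like with like. Restrict the map to surveyed cells and to species of the sampled habitats, use identical trait values, and average plots within cells. Then regress the difference between map and plot means on latitude, allowing for spatial autocorrelation. Compare slopes as well as R², because noise in plot means widens the interval without systematically flattening the slope.

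If habitat matching closes the gap, the gradient probably reflects habitat turnover or unsampled habitats. If the plot interval includes both zero and the mapped slope, the surveys are inconclusive. Also shuffle traits among species about 999 times, as species turnover alone can generate convincing gradients.

Report map and plot slopes with their intervals, grain and habitat coverage. A gradient that survives these checks can be reported as regional, while one that appears only with population weights should be presented as a possible artefact.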